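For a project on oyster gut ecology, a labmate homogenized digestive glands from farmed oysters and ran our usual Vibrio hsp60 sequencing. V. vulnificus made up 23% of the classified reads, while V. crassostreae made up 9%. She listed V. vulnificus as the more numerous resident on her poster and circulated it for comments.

That order could be backwards. Expect V. vulnificus at this level to look about twice as common as it is, while V. crassostreae may be undercounted severalfold. V. cholerae tends toward similar inflation. An hsp60 copy on both chromosomes may help explain these overestimates, as may primer affinity.

These tendencies are unverified in oysters. Before ranking, she should put an even blend of counted cells through her full procedure and compute each species' read share divided by cell share. She should then divide her oyster percentages by those factors, rescale to 100%, and check accuracy on uneven blends.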